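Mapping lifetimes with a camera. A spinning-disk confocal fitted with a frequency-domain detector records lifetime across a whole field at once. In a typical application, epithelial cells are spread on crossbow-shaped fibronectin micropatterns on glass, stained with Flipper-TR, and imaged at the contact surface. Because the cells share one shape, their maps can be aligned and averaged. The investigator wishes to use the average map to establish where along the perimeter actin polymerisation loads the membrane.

Averaging reduces noise but preserves any feature common to all outlines. Whatever the detector, a basal section contains adhered membrane in the interior and some free, upward-curving membrane at the perimeter. Free membrane reads longer, by about 0.25 ns, so a 1–2 µm fringe appears even along inactive sides. Peripheral peaks alone therefore cannot locate actin-driven tension.

Prepare a second set of cells on identical patterns, and halt actin turnover and contraction with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Group edge sectors by velocity (thresholds ±0.2 µm/min), bin both sets inward over at least 10 µm, and calculate

Δτ(d) = τ_untreated(d) − τ_arrested(d),

where d is distance from the outline. The fringe ends where the arrested curve becomes level. Beyond it, a sustained, roughly linear decrease identifies protrusive loading, which can also occur at stationary edges that ruffle. Retracting sectors show a low plateau.

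Phase lifetimes need not equal photon-counting values, so determine the offset on the instrument itself from upper membrane imaged about 3 µm higher.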